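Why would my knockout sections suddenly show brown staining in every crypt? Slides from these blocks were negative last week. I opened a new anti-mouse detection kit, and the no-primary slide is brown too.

The new detection kit is almost certainly responsible. A brown no-primary slide means the signal doesn't depend on your antibody, so there is no reason to doubt the knockout.

Assuming this is mouse tissue, my best bet is that the anti-mouse reagent is binding endogenous immunoglobulin, especially if your old kit was a mouse-on-mouse version. Look for stained plasma cells, vessels and lamina propria. Use a mouse-on-mouse kit or block with unconjugated anti-mouse Fab fragments.

If the color is mainly inside crypt cells and the new kit is biotin based, endogenous biotin becomes the favorite. Add an avidin/biotin block after retrieval or switch to a polymer. The other possibility is that the old kit included a peroxidase block and this one doesn't, which 3% hydrogen peroxide for 10 minutes will fix.

One run will separate these. Take three sections through your current retrieval and blocking, omit the primary, and apply DAB alone, streptavidin-HRP plus DAB (if applicable), or the full kit. The first to turn brown in that order points to peroxidase, biotin or the anti-mouse reagent, respectively. Include a wild-type section with primary, and time the DAB on that, since the new kit may develop faster.

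If background persists, reorder the old kit or move to a rabbit primary with an anti-rabbit polymer.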